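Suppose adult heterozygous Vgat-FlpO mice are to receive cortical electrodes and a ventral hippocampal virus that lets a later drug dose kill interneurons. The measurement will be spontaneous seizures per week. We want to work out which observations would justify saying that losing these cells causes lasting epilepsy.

Begin with what contributes to the count. Write an ablated mouse's expected seizure rate in week w as

R(w) = B + D(w) + A(w).

Here B is its rate before ablation, D is the change that would have come with time anyway, and A is the effect of ablation.

Reading R as A assumes that B and D are zero. For this line, B can be far from zero: in an affected colony, about one operated carrier in two seizes during a recording week with no ablation, even after two weeks of recovery. Later recordings alone cannot reveal which mice those were.

First, therefore, measure B. Keep the trigger separate from surgery, let the mice recover for two weeks, and collect seven days of uninterrupted video-EEG. Inspect every carrier's record. Subtracting each animal's baseline leaves an estimate of D(w) + A(w).

Second, measure D. This requires animals with the same susceptibility and A equal to zero. The source of the susceptibility is unknown, so match genotype, family and surgery by using identically operated carrier littermates that remain unablated.

Third, subtract the group averages:

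Estimated A(w) = mean change in ablated carriers − mean change in unablated carriers.

Fourth, establish duration. Record through dosing and for four weeks afterward, and calculate A for each week. A pooled figure could make a brief surge look like a lasting condition.

This design follows from the reasoning above and has not been tested against rival designs. It also needs its controls when no baseline seizures appear, because rare or deep events can go unrecorded.

Finally, let the baselines determine the claim. When all are free of seizures and only ablated mice develop persistent ones, report evidence that ablation caused epilepsy. When mice were already seizing, report a convincing, sustained positive A as worsening of their epilepsy.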